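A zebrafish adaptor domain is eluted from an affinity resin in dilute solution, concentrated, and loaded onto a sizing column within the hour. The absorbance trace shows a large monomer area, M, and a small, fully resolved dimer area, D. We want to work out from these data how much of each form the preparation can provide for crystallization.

The usual estimate multiplies total protein by f = D/(M + D), which wrongly treats f as fixed. For reversible association,

d[dimer]/dt = ka[monomer]² − kd[dimer],

where ka and kd are the association and dissociation rate constants. Concentrating boosts the first term more than the second, so dimer accumulates. Resolved peaks imply that exchange is slow compared with a run. Hence the early f may be far too low, and dimer can become the majority within days.

It follows that we should keep up to half the protein at several mg/mL and 4 °C, screening the rest as separate pools now. Measure f with constant daily loads for at least three days, and fractionate at its plateau, or earlier if protein aggregates or disappears. Available dimer is at most that f times the reserve's mass.

The same equation drives each isolated pool back toward a mixture. Since perhaps only one form crystallizes, keep them apart, set identical screens immediately at equal mg/mL, and flash-freeze the remainder. Kinetics cannot predict which succeeds, and practical evidence is sparse, so test both.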